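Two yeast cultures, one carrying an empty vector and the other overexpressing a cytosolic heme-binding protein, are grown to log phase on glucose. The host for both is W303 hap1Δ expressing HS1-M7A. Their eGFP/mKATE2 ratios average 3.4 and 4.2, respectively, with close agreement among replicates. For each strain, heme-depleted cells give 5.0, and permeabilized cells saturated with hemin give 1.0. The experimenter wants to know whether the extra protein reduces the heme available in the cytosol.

Bound heme quenches the sensor's eGFP, while mKATE2 reports how much sensor is present. If a fraction f of the molecules holds heme, the observed ratio is a weighted average of the two states:

R = (1 − f)R_empty + fR_full.

Subtracting R_empty and dividing gives

f = (R − R_empty)/(R_full − R_empty).

Since f cannot fall below zero, depletion is visible only if the sensor starts appreciably occupied. That condition often fails for M7A in cells with functional Hap1, including ordinary W303, whose low free heme calls for the higher-affinity HS1. This host, however, has HAP1 deleted. Its M7A should start at roughly 25-60%, as in S288C derivatives, while HS1 would be nearly saturated. The standard M7A calculation therefore applies.

For the vector control, f = (3.4 − 5.0)/(1.0 − 5.0) = 0.40.

For the overexpressing cells, f = (4.2 − 5.0)/(1.0 − 5.0) = 0.20.

Both values lie well inside the working range, so the extra protein lowers available cytosolic heme. Report this as a fall in occupancy from 40% to 20%, because converting to concentration requires further assumptions about affinity and oxidation state.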